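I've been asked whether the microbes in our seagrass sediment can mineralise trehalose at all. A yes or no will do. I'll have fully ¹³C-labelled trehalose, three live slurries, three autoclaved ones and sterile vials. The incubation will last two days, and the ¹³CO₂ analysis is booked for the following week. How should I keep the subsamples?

Cells and substrate will share a vial for days, and an unstopped reaction keeps accumulating product. Mouse blood on ice can lose arginine and gain ornithine, probably because an enzyme carries on working. Sediment cells can likewise outlast mercuric chloride and make ¹³CO₂ in storage, which is why rate measurements need checking against substrate left in frozen aliquots.

But that error only assigns respiration to the wrong time, and my question doesn't involve time. Trehalose respired in the vial has still been respired by this sediment's microbes. I'll seal 3 ml with 50 µl of saturated mercuric chloride as usual, skip the frozen partners, and compare live with autoclaved samples.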